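Glance at a section of lower mouse colon stained for Ly6G and you might diagnose inflammation. In blood, that protein identifies neutrophils, the immune system's first responders. In this tissue, healthy lining cells make it too. A label that is dependable among one set of cells can mislead among another.

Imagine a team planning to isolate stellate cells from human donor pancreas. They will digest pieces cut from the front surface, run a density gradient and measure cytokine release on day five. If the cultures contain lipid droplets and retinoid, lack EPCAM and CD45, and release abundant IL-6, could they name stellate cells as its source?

They too would be trusting a few signs without asking which local cells share them, and so risk attributing one population's work to another. The candidate here is also a lining, the mesothelium over the pancreas. In mice, it can supply a third of a stellate preparation that passes those very checks. For human tissue this is only a suspicion, but it means that the IL-6 could so far be assigned only to the culture.

The team should look for mesothelium directly on the day of the assay, measuring MSLN and UPK1B against the fibroblast gene DPT and staining for GPM6A, after confirming these markers in human sections. Mouse workers can purify their cells by adding SCA1 selection, but humans have no direct equivalent. If mesothelium turns up, the team will need to validate another sorting marker and measure IL-6 in the separated fractions.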